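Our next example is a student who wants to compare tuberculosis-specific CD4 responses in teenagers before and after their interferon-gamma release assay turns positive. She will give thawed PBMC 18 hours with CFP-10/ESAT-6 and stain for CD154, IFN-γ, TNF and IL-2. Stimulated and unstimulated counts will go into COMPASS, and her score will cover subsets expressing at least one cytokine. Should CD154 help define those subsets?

Recall when CD154 causes trouble. If you take it alone and subtract background, this assay gives a signal in most South African adolescents who have yet to convert, and the signal shows no significant gain when they do. Findings are mixed across laboratories, so anyone wanting that readout must first check it in local donors with negative and positive release assays.

Now look at which cells enter her score. Every one makes a cytokine. A cell carrying only CD154 contributes nothing, so it doesn't matter to her whether such cells are truly specific. COMPASS also weighs each subset against the same person's unstimulated counts to estimate the probability of a response.

Used that way, CD154 is informative. Probabilities for the subsets that co-express it with cytokines are very low in most adolescents before conversion, and consistently high in those who remain positive over time. That is the behaviour she needs. She should keep CD154 in her subset definitions and run the analysis as designed.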